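Watch hybrid male fruit flies refuse every female of another species, and you might decide that a chromosome segment borrowed from that species does nothing. You could be wrong. Offered less off-putting, hybrid females, some reveal a changed preference. The original refusal probably rests on several cues, more than one segment can overcome.

Any response already pushed to its limit can conceal a substantial change in its causes.

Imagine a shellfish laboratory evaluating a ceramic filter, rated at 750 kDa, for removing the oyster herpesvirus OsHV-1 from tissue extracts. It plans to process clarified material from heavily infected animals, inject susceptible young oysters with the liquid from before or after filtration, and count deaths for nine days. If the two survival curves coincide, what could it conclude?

Very little about removal, because this is another test that a fraction of the stimulus might satisfy. Death is the equivalent of outright refusal, and residual virus of the cues that still repel. Declaring the filter ineffective could badly underrate it. Trusting its rating and blaming a dissolved poison would be equally premature.

With hollow-fibre filters of that rating, about 5% of the virus can slip through, though it seems too large to fit. That twentieth can kill injected oysters roughly as well as the full dose, probably because it still overwhelms them. For ceramic, this is only a suspicion.

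Counting viral genomes on both sides by quantitative PCR should reveal how much is removed. To obtain harmless liquid, the laboratory should then try 500 kDa, the largest hollow-fibre rating with even limited evidence of a nonlethal filtrate, and adopt a filter only when oysters given its output fare as well as those given seawater.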